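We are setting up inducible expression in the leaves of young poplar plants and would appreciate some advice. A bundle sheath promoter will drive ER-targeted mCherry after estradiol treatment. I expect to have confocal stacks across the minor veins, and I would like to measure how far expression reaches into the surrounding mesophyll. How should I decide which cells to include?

Include cells by their ER pattern. One inducible ER-mCherry cassette gives a nuclear and cytoplasmic halo around source cells in Arabidopsis roots. Whether poplar leaves behave similarly is unsettled, but counting all red cells could exaggerate your distance.

Check thin sections through dim nuclei, exposing for those cells and imaging wild type identically. Leave diffuse-only cells unassigned, since very weak expression remains possible. For the measurement, try ER-CFP under the same promoter, choose a clearly induced line, and stop at the last cell with a distinct ER network or perinuclear ring above background.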